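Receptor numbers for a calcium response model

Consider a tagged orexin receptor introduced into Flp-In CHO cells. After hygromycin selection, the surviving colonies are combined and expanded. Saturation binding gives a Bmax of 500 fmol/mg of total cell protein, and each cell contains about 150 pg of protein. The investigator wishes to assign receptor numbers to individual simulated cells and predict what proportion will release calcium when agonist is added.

Model broad mixtures alongside a narrow distribution until single-cell staining establishes the shape. A shared locus and drug resistance do not guarantee uniformity: for some receptors, expression runs from undetectable to very high.

Hold the mean at M = 0.602 × 500 × 150, about 45,000. Set a fraction f of 0, 0.25 or 0.5 to zero receptors. Give the remainder lognormal counts averaging M/(1 − f), with coefficients of variation from 0.35 to 1.5. These are stress tests, since no typical spread is established. If the predicted responding proportion changes materially, measure the pool by flow cytometry.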